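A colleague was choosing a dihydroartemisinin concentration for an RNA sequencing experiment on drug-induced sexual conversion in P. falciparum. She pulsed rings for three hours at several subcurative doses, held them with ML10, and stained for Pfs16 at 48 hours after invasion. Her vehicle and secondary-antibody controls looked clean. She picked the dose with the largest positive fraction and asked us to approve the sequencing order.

Our review advised holding the order, because that dose may not induce conversion at all. In the cycle when rings receive dihydroartemisinin, Pfs16 positivity can climb without extra gametocytes developing, and her controls cannot reveal this. She should repeat the pulses on day 0, block multiplication with N-acetylglucosamine, and calculate 100 × day-4 gametocytaemia / day-1 parasitaemia for each arm, counting only unmistakable D-shaped or elongated cells. A dose qualifies only if those counts or an independent reporter confirm an increase over vehicle. Otherwise, she could be sequencing a marker response with no demonstrated conversion.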